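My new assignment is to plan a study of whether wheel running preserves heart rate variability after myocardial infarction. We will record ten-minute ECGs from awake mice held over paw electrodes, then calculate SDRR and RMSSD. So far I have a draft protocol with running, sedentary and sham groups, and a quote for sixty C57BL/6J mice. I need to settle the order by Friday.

A restrained C57BL/6 mouse has very little beat-to-beat variability even when healthy, probably because sympathetic drive already dominates. Infarction may therefore barely lower either readout, leaving no deficit for running to prevent. C57BL/6 × 129 F1 hybrids begin three to four times higher and can lose roughly 60–80% of that.

I will get a new quote for B6129SF1/J, both sexes, aged three to six months. About half may die after infarction, so I need 2.5 males or two females per infarcted survivor.

Other labs have had mixed results, so I will first record a few mice of each strain on our electrodes after our usual acclimatisation. I want a severalfold gap that disappears ten minutes after intraperitoneal atropine (0.5 mg/kg) plus propranolol (1 mg/kg).

If that holds, I will size the groups from the pilot's spread, assuming a smaller fall because the effect in purchased hybrids against shams is unconfirmed. We will record on days 3, 7, 14 and 28, avoiding the surgical and analgesic effects of day 1.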